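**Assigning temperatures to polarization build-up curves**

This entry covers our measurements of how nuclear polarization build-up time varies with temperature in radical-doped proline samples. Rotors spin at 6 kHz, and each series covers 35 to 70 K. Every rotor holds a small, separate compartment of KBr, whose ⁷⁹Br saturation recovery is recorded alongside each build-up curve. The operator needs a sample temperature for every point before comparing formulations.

1. Use T1 as usual, because at 35–70 K it changes by several percent per kelvin. Near room temperature it is insensitive, and can miss the shift reading by about 10 K or overstate spans. Reports of that vary, so check any future warm series against the shift and methanol.
2. Fit each recovery through its plateau, since truncated curves give uncertain values.
3. Solve T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶, in seconds and kelvin. Accept the result, because these runs lie within the calibrated range.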